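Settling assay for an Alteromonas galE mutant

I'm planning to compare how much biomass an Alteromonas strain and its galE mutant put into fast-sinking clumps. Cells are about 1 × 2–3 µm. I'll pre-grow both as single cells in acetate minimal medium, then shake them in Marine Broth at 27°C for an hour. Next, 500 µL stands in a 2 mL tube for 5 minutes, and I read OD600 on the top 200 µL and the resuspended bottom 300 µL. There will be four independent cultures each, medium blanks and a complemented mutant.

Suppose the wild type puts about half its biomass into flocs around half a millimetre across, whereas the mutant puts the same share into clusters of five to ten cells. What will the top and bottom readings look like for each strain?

I'll start with how far things can fall. The liquid is roughly a centimetre deep, so a particle must sink about 4 mm to clear the top fraction. A half-millimetre floc, even if porous and only 1–10 kg per cubic metre denser than the broth, should sink at roughly 0.1–1 mm per second. Five minutes is ample. A cluster of five to ten cells is only about 4–5 µm across and sinks at roughly 0.5–1 µm per second, covering a few tenths of a millimetre at most. It stays suspended much as single cells do.

Does it matter that I would miss those clusters? It would if I claimed that the mutant cannot aggregate, since it puts just as much biomass into clusters. But my question concerns fast-sinking clumps, and these really don't qualify. A look under the microscope would keep that distinction clear.

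I also wonder whether OD will count the settled material properly. Intact large flocs shade their own cells and drift out of the beam, so they read low and erratically. That could substantially shrink the wild type's bottom reading, so resuspension needs to break them up until no flecks remain. The depletion of the top fraction doesn't depend on this.

Taking each culture's fully dispersed, blank-corrected OD as 1, I expect the wild type to read about 0.5 on top and about 1.3 at the bottom, because the bottom holds the same background of 0.5 plus the settled half concentrated into 300 of the 500 µL. Surviving flocs would pull that bottom value down. The mutant should read nearly the same in both fractions, close to 1 or slightly below because of clustering. The assay will correctly show about half the wild-type biomass sinking quickly and almost none of the mutant's, with successful complementation restoring the wild-type pattern.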